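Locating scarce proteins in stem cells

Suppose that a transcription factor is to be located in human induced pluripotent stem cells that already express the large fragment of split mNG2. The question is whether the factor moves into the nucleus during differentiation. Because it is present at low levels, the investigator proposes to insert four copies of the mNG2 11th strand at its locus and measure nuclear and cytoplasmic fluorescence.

The benefit of repeating a strand depends on the split protein. Tags derived from sfGFP more than double in brightness at four copies. With mNG3A, a relative of mNG2, four native strands on H2B in HeLa cells outshine one by only about a third. That kinship is a reason to test mNG2 before editing a locus.

Express the factor with one strand and with four, holding the plasmid ratio and total DNA constant. Divide each background-corrected green signal by that of the same co-expressed reference fluorophore. A gain above roughly twofold justifies the four-copy tag.

For mNG3A, poor gain is remedied by exchanging each repeat's Asp-Met-Met tail for one or two aspartates, with or without a change from phenylalanine to tyrosine at position 12. Whether this helps with mNG2 remains to be shown, so any such variants must be compared as four-copy arrays against the native array.

The investigator should therefore insert the native repeats if they clear the twofold mark, and otherwise screen the variants and take the brightest that improves on them without aggregating.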